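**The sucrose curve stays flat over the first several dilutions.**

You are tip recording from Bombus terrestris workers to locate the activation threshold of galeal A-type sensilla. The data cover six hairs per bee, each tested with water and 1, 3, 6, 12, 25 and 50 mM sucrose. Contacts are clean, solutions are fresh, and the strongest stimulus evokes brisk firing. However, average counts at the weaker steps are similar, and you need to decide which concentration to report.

Hairs 4–6, numbered from the tip, fire more to pure water than hairs 1–3, and this firing declines when solute is present. Nonstimulating sugars abolish it above approximately 10 mM. If sucrose shares that effect, falling water activity can mask rising sugar activity and flatten your curve.

Sorting again will not help, because the water spikes cannot be told from those of the main sugar neuron. Blank subtraction or an additive position term removes a fixed amount from a shrinking background, which can put the threshold too high. Using no blank can put it too low. The remedy is to change which hairs you use.

1. Check your preparation, since the positional evidence is narrow and covers one subspecies. Apply water at all six positions, then use a lactose series to see how leftover background varies. Choose positions without reference to sucrose counts.
2. **Use hairs 1, 2 and 3 from every bee, and remove hairs 4–6 from the threshold analysis.** This matters most, even though it costs half your recordings.
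3. Present demineralized water first and the sucrose dilutions afterward, resting each hair for three minutes or longer between contacts.
4. Tally spikes between 0.1 and 1.1 seconds after the contact artifact.
5. Assign spikes by timing, as shape is unreliable. Keep isolated spikes and bursts with 5–10 ms intervals. Where two spikes fall less than 2.5 ms apart, discard the extra one, which belongs to another neuron.
6. Without averaging across hairs, fit `spikes ~ concentration + (1|bee) + (1|bee:hair)`. Code concentration as a factor and inspect residuals to select the error distribution.
7. After adjusting for multiple comparisons, state the weakest solution that significantly exceeds water and the dilution just below it.

Expect something around 10 mM, possibly less with fine steps. The value applies to these hairs and may differ from what the bee detects behaviorally. Map water responses afresh for any other species, appendage or sensillum type.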